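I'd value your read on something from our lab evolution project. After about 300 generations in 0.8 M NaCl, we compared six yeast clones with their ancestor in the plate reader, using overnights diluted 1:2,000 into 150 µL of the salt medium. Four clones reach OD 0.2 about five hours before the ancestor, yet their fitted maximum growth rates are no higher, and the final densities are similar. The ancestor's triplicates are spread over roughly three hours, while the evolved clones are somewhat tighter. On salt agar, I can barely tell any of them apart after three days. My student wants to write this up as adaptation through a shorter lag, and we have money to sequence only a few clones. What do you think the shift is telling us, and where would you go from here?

The shift suggests a real advantage in getting started in salt, but it doesn't yet establish a shorter lag. At 1:2,000, several doublings happen below the reader's detection limit. Better survival of the salt shock, more viable cells in the overnight or slightly faster early growth could each look like a shorter lag. My bet is better survival or recovery after transfer, which could easily be invisible on agar by day three.

The scatter may be partly optical. In unshaken wells, sparse survivors form separate microcolonies, so readings depend on where they lie in the beam. Check the well bottoms for patchiness.

I'd go in this order:

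1. Grow at least three independent, equally aged starters per strain, matching the evolution conditions, and inoculate equal cell counts.
2. Plate on YPD just before transfer into salt and at about 1, 3, 6, 9 and 12 hours. A drop indicates killing, a plateau suggests lag, and a steeper rise means faster growth. Microscopy of first budding can settle ambiguous cases.
3. Run 1:20, 1:200 and 1:2,000 dilutions, with and without salt, in 200 µL to limit cell mounding. Trust only evenly grown wells, which without shaking may need a starting OD around 0.01 or higher. A gap that widens with dilution suggests a growth rate difference, while a constant gap fits lag or survival.
4. Compete the clones against a marked ancestor under your transfer regime.

Then sequence the ancestor and the two or three best competitors, from independent populations if possible. For now, your student can write "reaches OD 0.2 earlier in salt."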